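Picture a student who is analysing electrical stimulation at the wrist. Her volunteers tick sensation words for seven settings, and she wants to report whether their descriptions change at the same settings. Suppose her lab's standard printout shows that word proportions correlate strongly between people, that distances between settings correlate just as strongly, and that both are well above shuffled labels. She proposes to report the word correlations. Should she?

Correlating word proportions is the usual approach, and it can understate agreement when people mark the same change with different words. The change then sits in different columns, even after you subtract baselines. That is when you need distances computed within each person and correlated across people.

But look at her printout. The words already agree as well as the distances, and both beat chance, so either measure will serve. She should go ahead and report Pearson's r between the setting-by-word proportions for each pair of volunteers.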